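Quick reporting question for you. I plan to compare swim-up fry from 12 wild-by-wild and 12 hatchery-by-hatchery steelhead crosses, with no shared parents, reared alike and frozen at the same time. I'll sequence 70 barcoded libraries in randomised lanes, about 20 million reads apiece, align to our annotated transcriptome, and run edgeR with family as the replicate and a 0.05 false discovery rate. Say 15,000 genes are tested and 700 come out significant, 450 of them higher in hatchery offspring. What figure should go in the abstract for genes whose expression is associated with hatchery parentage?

Let's follow a fry from the tank to the freezer. It is chased, netted, perhaps held briefly, and then frozen. Stress-responsive transcripts can begin to move within minutes, so we should ask whether we are measuring parentage or collection. To generate hundreds of differences, handling would have to differ systematically between the groups, such as all the hatchery families waiting longer in a bucket. With fry reared alike and frozen at the same time, we have no reason to expect that. If they respond differently to the same handling, that is still associated with parentage.

Now let's step back a few days. Our fry is using up its yolk and preparing to feed, so its expression is changing with development. Could one group be slightly further along? It could, but both are sampled at swim-up, and we have 12 independent families per side to average out individual timing. A consistent remaining difference, whether from egg provisioning or inherited developmental rate, would be part of the parentage association. It would limit a claim about genetic adaptation, but we aren't making one.

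Then we come to the count itself. Siblings share a history, but using family as the replicate makes this a comparison of 12 with 12. A false discovery rate of 0.05 means we expect, on average, no more than about 5% of the list to be false, or roughly 35 genes. We don't subtract those and report 665, because that is an expectation, and we will also have missed some real differences.

So we put 700 in the abstract: "Of 15,000 genes tested, 700 (4.7%) were differentially expressed between swim-up fry of hatchery and wild parentage at a false discovery rate of 0.05, with 450 higher and 250 lower in hatchery offspring."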